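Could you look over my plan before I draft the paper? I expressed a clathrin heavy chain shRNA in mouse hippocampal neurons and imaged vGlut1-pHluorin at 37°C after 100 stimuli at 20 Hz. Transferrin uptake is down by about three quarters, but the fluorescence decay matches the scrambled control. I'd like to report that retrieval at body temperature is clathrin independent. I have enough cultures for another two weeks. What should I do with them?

Measure residual clathrin across a deepening knockdown, dividing background-subtracted staining in transfected cells by that in untransfected neighbors. Sample daily from about 70% loss to at least 90%, and plot transferrin uptake and initial retrieval slope against what remains.

Your transferrin block cannot show that the knockdown is sufficient. A quarter of normal clathrin cripples uptake yet supports nearly normal retrieval, which tends to collapse near an eighth, even at 37°C. Findings differ between labs, so check where your curve drops. If it stays flat, claim tolerance only to the depletion measured.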